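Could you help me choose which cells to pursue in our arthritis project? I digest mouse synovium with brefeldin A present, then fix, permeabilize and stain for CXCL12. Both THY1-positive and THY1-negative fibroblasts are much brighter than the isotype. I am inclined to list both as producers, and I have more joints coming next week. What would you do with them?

I would add a surface-only stain. Your protocol also detects CXCL12 captured from neighbors, which brefeldin A cannot remove and an isotype cannot reveal.

Stain one aliquot cold and intact, then fix and permeabilize it. Stain another after permeabilization, with matched antibody and settings. Subtract each aliquot's own background from its medians, then compare the subsets on total minus surface. This only approximates internal protein, which could also be endocytosed, so sort both subsets for Cxcl12 qPCR. List a subset as a producer when internal signal and transcript agree.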